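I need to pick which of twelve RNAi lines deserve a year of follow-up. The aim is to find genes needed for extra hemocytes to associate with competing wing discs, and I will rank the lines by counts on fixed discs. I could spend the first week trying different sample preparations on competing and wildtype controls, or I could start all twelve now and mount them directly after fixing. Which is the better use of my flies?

The control week is worth it, because my shortlist depends on having a gap for RNAi to close. Direct mounting would have me ranking highly variable counts with no measure of retention. Three or four gentle washes take most hemocytes off wildtype discs and leave more on competing ones. Too many deplete the competing discs as well, which could make an irrelevant line look like a hit.

Results are mixed across labs, so I need to see the gap in my own hands. I will fix both controls together, use a fluorescent reporter to avoid staining washes, and count after zero, four and ten gentle 10-minute washes and four vigorous ones. If the competing-to-wildtype ratio rises with gentle washing, I will confirm that on another batch. If clones are present but no condition gives a gap, I will not rank genes with this assay.

A hit could alter how cells hold on without altering how many arrive, so I will call it a retention candidate. Once the controls separate, all twelve lines get identical fixation and washing, with unwashed counts recorded alongside.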